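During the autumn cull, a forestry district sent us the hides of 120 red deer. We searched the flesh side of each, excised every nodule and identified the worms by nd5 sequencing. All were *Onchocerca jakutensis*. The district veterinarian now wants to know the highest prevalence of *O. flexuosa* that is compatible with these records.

The usual calculation, 3/120 or 2.5%, wrongly assumes that every infection would have been detected. A positive record requires infection, with probability p, and then detection, with probability s. Zero positives therefore has probability (1 − ps)^n. Setting this to 0.05 gives an upper limit near 3/(n × s).

Skinning removes *O. jakutensis* nodules with the hide but generally leaves *O. flexuosa* in the back-muscle fascia. Here s is unknown and possibly near zero, so no limit follows. Report that, and examine both hides and untrimmed carcasses at the next cull.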